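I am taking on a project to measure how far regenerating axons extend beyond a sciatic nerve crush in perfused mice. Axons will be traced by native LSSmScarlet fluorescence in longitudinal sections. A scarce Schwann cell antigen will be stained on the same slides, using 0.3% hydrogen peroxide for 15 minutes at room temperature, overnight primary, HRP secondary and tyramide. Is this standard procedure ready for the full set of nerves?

My endpoint is the place where a signal fades out, and I would be finding it after treating the tissue for an unrelated purpose. Any reagent that damages a label moves that boundary, because the faintest structures become invisible first.

Thin axon tips are my faint structures, and the peroxidase block is the damaging reagent. I would underestimate growth, or see no axons and conclude that labelling had failed.

I can't run this yet. Although 0.3% sounds cautious beside 3%, either can destroy LSSmScarlet fluorescence within 15 minutes, and switching to an acid-resistant variant would not rescue it. Since the scarce antigen may need amplification, I'll pilot tyramide with the block omitted. A section developed without HRP conjugate will tell me whether endogenous peroxidase really interferes. The tyramide buffer carries roughly 0.0015–0.003% peroxide of its own, which isn't known to be harmless, so I'll develop briefly and compare the same tips before and after at identical settings, with a buffer-only slide alongside. If the tips fade or the background demands a block, I'll image the axons before staining and register the two sets of pictures.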